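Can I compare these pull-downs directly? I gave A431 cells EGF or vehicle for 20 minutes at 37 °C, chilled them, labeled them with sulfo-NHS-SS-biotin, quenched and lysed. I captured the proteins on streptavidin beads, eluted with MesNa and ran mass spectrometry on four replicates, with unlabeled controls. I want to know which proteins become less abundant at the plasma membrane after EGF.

You labeled after the warm incubation and lysed straight away, so surface biotin is exactly what you want to measure. Trouble arises when people label first, allow uptake and strip, because label surviving outside then counts as internalized protein. They may need to cover it with free streptavidin, which would erase your signal. Your MesNa merely elutes the beads.

Filter against the unlabeled controls, normalize and compare EGF with vehicle as usual. Backgrounds vary among laboratories, so check that your hits sit well above your own controls in the vehicle samples.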